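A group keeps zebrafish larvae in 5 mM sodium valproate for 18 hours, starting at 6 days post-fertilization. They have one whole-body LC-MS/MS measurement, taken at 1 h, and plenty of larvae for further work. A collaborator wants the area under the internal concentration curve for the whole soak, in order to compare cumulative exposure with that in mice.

The area depends on the curve's shape, so begin with what produces it. Drug enters from a bath at concentration B and leaves in proportion to the internal concentration C:

dC/dt = k_in × B − k_out × C.

If both coefficients stay fixed, integration gives C(t) = Css × (1 − exp(−k_out × t)), where Css = B × k_in / k_out.

Nothing requires Css to equal B. Valproate is mostly ionized and enters poorly, so expect only a few percent of the bath at 1 h.

Nor must the coefficients stay fixed in larvae with working livers and kidneys. If uptake slows or elimination quickens enough, dC/dt turns negative. For valproate, plan on roughly 1 : 3 : 1 at 5 min, 1 h and 18 h. Extrapolating toward the bath level can overstate the overnight concentration more than tenfold, so the area must come from measurements.

1. Sample at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, pooling at least six larvae per sample on each of three days.
2. Wash for 15 seconds in 1% bovine serum albumin. Include a dip-and-wash control, since carryover can equal the signal.
3. Calibrate in larval matrix for tissue levels of 5–500 µM.
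4. Calculate tissue concentration as extract concentration × extract volume / pooled mass. Divide ng/g by 144.2 to obtain µM, assuming 1 g/mL.
5. Starting from zero, sum (C₁ + C₂) × (t₂ − t₁) / 2 over successive intervals to obtain the area. Fit a plateau only if one appears.
6. If levels fall, check the final bath concentration, pH, larval health and metabolites before naming a cause.

Evidence for the decline is limited and laboratories disagree, so let this series confirm the shape and locate the peak. Report the result as whole-body exposure, which does not establish plasma or brain exposure.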